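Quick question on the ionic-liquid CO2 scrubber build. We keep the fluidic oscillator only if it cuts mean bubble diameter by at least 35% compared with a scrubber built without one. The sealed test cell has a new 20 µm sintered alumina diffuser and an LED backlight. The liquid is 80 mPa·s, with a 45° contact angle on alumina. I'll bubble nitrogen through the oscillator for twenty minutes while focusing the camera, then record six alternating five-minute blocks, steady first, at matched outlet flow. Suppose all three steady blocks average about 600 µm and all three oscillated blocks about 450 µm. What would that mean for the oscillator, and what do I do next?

Going from 600 to 450 µm is a 25% reduction, which looks like a miss. Your rule, however, compares against a scrubber built without an oscillator, so we need to ask whether the steady blocks represent that scrubber. If its bubbles averaged about 690 µm or more, the same 450 µm would pass.

Some explanations for a modest gap are easy to set aside. Matching the outlet flow means that gas vented by the oscillator is not distorting the comparison. Warming from the backlight could thin the liquid, but that should show up as drift across the three steady blocks, and they agree.

The harder possibility is that the oscillator has also improved the steady blocks. Your new diffuser gets twenty minutes of pulsed gas before any measurement. At a 45° contact angle, the liquid wets alumina and fills its pores, and pressure peaks can clear small pores that steady flow would never open. Once open, a pore can keep passing gas at a lower pressure than it took to clear it, and a viscous liquid is slow to creep back. With gas shared among more and finer pores, the steady bubbles could stay smaller.

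Recording steady flow first does not protect you, because the focusing period comes earlier. Nor does agreement between blocks, since a lasting change would give equally repeatable numbers. Only a diffuser that has never been pulsed supplies the comparison you need.

Don't reject the oscillator on this 25%. There is a real, though unproven, risk that the warm-up shrank your steady bubbles. Fit a fresh, matching diffuser, focus for twenty minutes on steady nitrogen with the oscillator bypassed, and record all three steady blocks before any oscillated ones, at the same outlet flow. Keep the oscillator if it cuts that baseline by at least 35%.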